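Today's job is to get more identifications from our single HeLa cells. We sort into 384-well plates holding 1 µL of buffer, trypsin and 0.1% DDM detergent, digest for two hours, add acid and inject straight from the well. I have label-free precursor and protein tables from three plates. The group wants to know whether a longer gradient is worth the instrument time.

A longer gradient won't free cysteine peptides trapped in disulfides. The mix needs fresh dithiothreitol (DTT), initially 1 mM. I can skip alkylation because acidifying promptly to pH 2 suppresses reoxidation, provided I search cysteine as unmodified. That could bring nearly a fifth more precursors and somewhat under a tenth more proteins without another pipetting step. Results elsewhere are mixed, so I'll keep DTT-free wells on the same plate and compare counts with match-between-runs off. Separately, pairing Lys-C with trypsin should reduce missed cleavages, and 0.01% DDM may suffice.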